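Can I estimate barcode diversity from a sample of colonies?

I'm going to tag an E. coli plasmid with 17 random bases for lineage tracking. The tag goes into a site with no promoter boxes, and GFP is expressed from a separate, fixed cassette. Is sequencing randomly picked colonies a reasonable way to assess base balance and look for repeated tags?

Random inserts give a skewed set of clones when they form the 17 bp spacer of a consensus promoter driving a reporter such as mVenus. Yours have the same length, but no boxes flank them. On the limited evidence available, that skew is absent without a promoter, and your GFP cassette is the same in every clone.

Ordinary sampling is therefore reasonable, and your base counts will reveal any substantial synthesis bias. Go ahead and pick colonies at random, sequence the tags, tabulate bases at each position, and count duplicates.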